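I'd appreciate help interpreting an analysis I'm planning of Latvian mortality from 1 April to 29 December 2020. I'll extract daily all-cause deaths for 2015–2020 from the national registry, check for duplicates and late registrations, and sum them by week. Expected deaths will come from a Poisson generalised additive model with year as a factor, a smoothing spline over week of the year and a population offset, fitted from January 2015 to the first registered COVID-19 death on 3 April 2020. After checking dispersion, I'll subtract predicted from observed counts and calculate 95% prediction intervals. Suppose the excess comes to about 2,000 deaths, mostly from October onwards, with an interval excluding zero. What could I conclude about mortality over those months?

You could conclude that mortality in Latvia was substantially above expectation over those months, by about 2,000 deaths or roughly 10%, with the rise concentrated in autumn and early winter.

Latvia has roughly 28,000 deaths a year, so you would expect about 20,000 to 21,000 in your window, including roughly 7,000 from October onwards. If, say, 1,500 of the excess deaths fell in that last quarter, mortality then was about a fifth above normal.

The modelling choice I would weigh is the cutoff, because your 2020 year effect rests on only thirteen weeks, and a mild winter could set it too low. However, that error would lower expected deaths by the same percentage throughout, putting nearly two thirds of any spurious excess in April to September. Your excess comes mostly later, and those relatively quiet months limit how far off the level can be. An error of 2% would move the total by about 400 deaths and leave the autumn rise intact. Likewise, the seasonal curve is anchored by five complete years, so reasonable changes of spline or knots would not shift a whole quarter by anything like a fifth.

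Report the estimate with its interval and the weekly curve. The timing fits the autumn COVID-19 wave, and the figure represents the net all-cause excess, which includes any indirect effects of the pandemic as well as deaths from infection.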